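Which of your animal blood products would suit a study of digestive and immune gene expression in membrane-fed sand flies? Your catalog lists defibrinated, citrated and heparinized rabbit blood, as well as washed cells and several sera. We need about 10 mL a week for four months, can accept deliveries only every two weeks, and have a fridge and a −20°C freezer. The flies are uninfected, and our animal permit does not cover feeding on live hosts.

Defibrinated rabbit blood is the best fit, as it provides cells and serum without an anticoagulant. Heparin can inhibit RT-qPCR, citrate binds calcium and may alter digestion, and washed cells or serum alone are incomplete meals.

Order about 25 mL per fortnightly delivery, divide it aseptically and keep it at 4°C. Don't freeze it, because the cells will lyse. Mix gently, warm only what you need to 37°C, and discard any markedly hemolyzed aliquots.

Feed experimental groups at a consistent blood age, record the lot, and run all compared treatments on the same one. For uninfected flies, heat inactivation is unnecessary, although complement activity will decline during storage.

Try one delivery first, ideally through chick skin. If residual clots are troublesome, citrated blood is the next choice.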